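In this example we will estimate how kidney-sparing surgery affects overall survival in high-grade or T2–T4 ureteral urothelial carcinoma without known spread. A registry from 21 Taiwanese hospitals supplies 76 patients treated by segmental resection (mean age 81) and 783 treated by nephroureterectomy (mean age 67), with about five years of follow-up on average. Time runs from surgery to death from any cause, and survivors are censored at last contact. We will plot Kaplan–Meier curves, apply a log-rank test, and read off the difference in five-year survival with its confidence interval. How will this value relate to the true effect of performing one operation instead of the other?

Let's imagine we finish with well-separated curves, a convincing log-rank test and complete death records, and still give surgeons the wrong advice. Working backwards, we find the step none of those checks examines, which is how each patient came to have that operation. The segmental group is 14 years older, and our endpoint counts every death.

How much could that matter? Adult mortality roughly doubles every seven or eight years, so 14 years means about three to four times the background death rate. As rough figures, five-year survival without this cancer might be 90% at 67 and 65–70% at 81. Suppose both operations give an identical 65% chance of surviving the cancer. We would then see about 59% survival after nephroureterectomy and 44% after segmental resection, a 15-point gap with no treatment effect at all. That is as large as any plausible real difference between the operations. Frailty and poor kidney function, both reasons to spare a kidney, would probably widen it.

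Could selection work the other way? Surgeons tend to offer segmental resection for smaller, distal, solitary tumours, which would flatter it. That may offset part of the gap, but it would take a large prognostic advantage to cancel 14 years, and we have no reason to expect a neat balance. Our confidence interval, roughly 12 points either way, describes only sampling error around the confounded value.

So our difference will most likely make segmental resection look worse than it truly is, by something like 10–20 points, and could hide or reverse a real benefit. We should compare patients within the overlapping age range, matching or weighting on age, comorbidity, kidney function and preoperative tumour features, and examine cancer deaths separately with other deaths as competing events. The unadjusted curves describe the two groups but do not estimate the operation's effect.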